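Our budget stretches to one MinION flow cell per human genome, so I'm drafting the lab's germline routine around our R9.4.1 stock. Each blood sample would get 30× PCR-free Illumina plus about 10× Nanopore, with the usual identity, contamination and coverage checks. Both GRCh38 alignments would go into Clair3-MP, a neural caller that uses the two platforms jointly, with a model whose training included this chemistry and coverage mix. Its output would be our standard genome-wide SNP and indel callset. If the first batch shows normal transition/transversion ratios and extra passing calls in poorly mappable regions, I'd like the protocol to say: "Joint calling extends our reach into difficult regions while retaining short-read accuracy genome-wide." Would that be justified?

Let's see what those two observations would tell you. The transition/transversion ratio summarizes millions of SNPs, so thousands of errors could barely move it, and it says nothing about indels. Extra passing calls mean the caller became confident at more sites. Long reads can anchor where short reads can't, so some gains are probably real, but reads from a paralogous copy or systematic Nanopore errors would also produce extra calls. Your identity, contamination and coverage checks wouldn't separate those cases.

A mismatched model would be one worry, but its training included your chemistry and coverage mix. That makes it appropriate, though it doesn't guarantee that adding Nanopore never hurts. Where might it hurt? R9.4.1 makes systematic length errors in homopolymers and short repeats, and 10× gives only about five reads per haplotype. PCR-free Illumina at 30× is already very good over most of the genome, so there is little to gain there and something to lose. The network may learn to discount the noisy evidence, or it may drop or misgenotype some indels that Illumina alone would get right.

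If that happened, you'd still see a normal ratio and extra calls in difficult regions. Your criteria would pass with a worse indel callset, and indels are part of what you're promising. Comparing against Illumina-only calls would show disagreements, but deciding who is right takes known genotypes, which fortunately needn't cost a flow cell.

So no, that batch wouldn't justify the sentence. Before fixing the routine, take public reads from a Genome in a Bottle sample excluded from the model's training, matched to your depths, chemistry and basecaller. Score joint and Illumina-only calls against its truth set, with precision and recall separately for SNPs and indels, genome-wide and within homopolymers and poorly mappable regions. Adopt joint calls where they match or beat Illumina alone, and limit the protocol's claim to those categories.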